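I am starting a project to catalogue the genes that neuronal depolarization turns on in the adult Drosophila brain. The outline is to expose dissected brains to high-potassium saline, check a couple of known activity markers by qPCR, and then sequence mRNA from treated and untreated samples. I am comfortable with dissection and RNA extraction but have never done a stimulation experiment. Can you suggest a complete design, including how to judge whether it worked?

Build the experiment around a harvest at about 90 minutes. It is tempting to borrow the 60 minutes customary for optogenetic and thermogenetic work, but the transcriptional response to KCl develops more slowly. After an hour, hr38 is up only two- to threefold, sr has hardly moved, and most hits are stress genes. Another half hour should give stronger induction and a list at least twice as long.

1. Prepare saline with 85–90 mM KCl, lowering NaCl by the same amount that you raise KCl to hold osmolarity steady.

2. Assign brains to high KCl, to normal saline for an equal time, or to lysis straight after dissection. With only the last as a control, you would credit potassium with the effects of sitting in a dish.

3. Incubate without interruption for 90 minutes, then lyse without delay.

4. If brains are plentiful, pilot 60, 90 and 120 minutes, each with its saline control. Support for the exact timing is limited, and the response may still be climbing at 90. Adopt the earliest time when markers stand clearly above controls and stress genes have stopped dominating.

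5. Check hr38 before sequencing. Convert fold change to cycles as log2(fold change), so that a doubling is one cycle, and make sure the shift comfortably exceeds the spread among replicates.

6. Inspect the gene list. If it is short and full of heat-shock genes, with weak hr38 and sr, suspect an early harvest before concluding that depolarization failed. Remember that time-matched controls can cancel some stress signal.

7. Retest candidates with another stimulus, since only a small minority respond to potassium, optogenetic and thermogenetic stimulation alike. Optogenetic stimulation of living flies, harvested at 60 minutes, is the best choice for a large response.

Work out the timing afresh for nascent RNA or mammalian cultures. These markers can also fail in particular cells, including PDF-expressing clock neurons.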